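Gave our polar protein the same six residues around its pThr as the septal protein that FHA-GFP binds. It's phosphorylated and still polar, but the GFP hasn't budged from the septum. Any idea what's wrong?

Most likely those six residues aren't the whole binding site. FHA domains read the phosphothreonine and its neighbors, especially +3, but can also contact other surfaces on the partner, so the motif alone may not move the sensor. Check first that your graft includes +3, then consider these in order:

- The graft lacks a second contact or is cramped. Model the FHA with each whole phosphoprotein in AlphaFold3 and look for contacts unique to the septal one, since both may dock confidently. Mutate that contact in the substrate, the sensor and both. Septal signal should fall without changes in phosphorylation, sensor level or aggregation.
- The septal protein outcompetes it. If its phosphosite is more abundant or accessible, it may hold most of a limited sensor pool. Mutate its threonine to alanine, or raise expression of the polar protein.
- The phosphate is on another residue, or on very few molecules. Unless you've mapped it, compare the graft with its alanine version on a Phos-tag gel.

The quickest way to separate these is to image the graft in that septal alanine mutant. If GFP moves to the poles, it was competition. If it goes diffuse despite good phosphorylation of the graft, binding is too weak. If it stays septal, the sensor is recognizing something else there and you may have copied the wrong motif.

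Score old poles in nondividing cells, since new poles can inherit septal signal. For weak binding, try a longer graft covering the motif and predicted contact, flexibly linked to an exposed terminus, then the septal protein's whole phosphorylated domain or other FHAs. These fixes are unproven, so test them in the alanine mutant and require polar signal to depend on the kinase and grafted threonine.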